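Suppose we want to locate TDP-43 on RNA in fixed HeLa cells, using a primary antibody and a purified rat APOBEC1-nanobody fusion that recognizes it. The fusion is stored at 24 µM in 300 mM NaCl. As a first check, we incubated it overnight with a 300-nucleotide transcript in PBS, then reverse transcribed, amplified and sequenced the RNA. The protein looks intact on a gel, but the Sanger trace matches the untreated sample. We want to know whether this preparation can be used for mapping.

A Sanger trace averages many molecules, and only those deaminated during incubation contribute T at a C position. The edited fraction is therefore approximately T/(C+T), using sense-strand peak heights, and noise hides anything below 5–10%.

Even favorable conditions give only about 25% overnight, so a severalfold slowdown erases the signal. Salt and cooling both inhibit the purified fusion strongly: expect a blank at 75 mM NaCl or at 25 °C. It follows that PBS can make good protein look dead. Salt may weaken RNA binding, although that explanation is untested.

The reaction must therefore be warm and low in salt. Each ingredient contributes its stock salt concentration × added volume / reaction volume. Here, 1 µL of enzyme in 20 µL gives 1.2 µM protein and 15 mM NaCl. Bring the total to about 20 mM, with 20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor and 0.1 µM RNA. Incubate for 16 hours at 37 °C, then inspect unpaired cytosines following A or U.

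These limits rest on one construct and one RNA, and other labs' results are mixed. Check yours at 20, 50, 75 and 150 mM, with a no-enzyme control.

Mapping requires an enzyme that stays idle until it is in place, and reversible inhibition supplies exactly that. After the primary antibody, bind the fusion and wash off the excess in PBS on ice. Titrate around 1 µg/mL, because too much or too little reduces specificity. Rinse twice in cold low-salt buffer to remove the saline, then incubate in that buffer overnight at 37 °C.

Stray edits will still be common, so after sequencing keep clusters shared by three replicates and subtract those in buffer-only controls. Finally, confirm that TDP-43's known UG-rich sites are enriched relative to a control without primary antibody.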